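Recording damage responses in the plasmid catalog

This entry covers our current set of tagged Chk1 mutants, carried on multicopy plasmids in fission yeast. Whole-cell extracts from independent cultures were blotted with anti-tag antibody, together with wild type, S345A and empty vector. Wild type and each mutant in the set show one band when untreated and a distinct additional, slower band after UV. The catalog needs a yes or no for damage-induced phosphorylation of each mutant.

An extract blot can mislead when a mutant shows no shift, because its phosphorylated fraction may lie below detection. Such a mutant needs immunoprecipitation and a phospho-S345 blot before it is scored. Here every mutant has a clear induced shift, so score the existing blots directly.

1. Match each lane to its strain and treatment. The call rests on comparing treated and untreated samples of the same mutant, so use pairs run on the same gel.
2. Look at the empty-vector lanes. They should be blank at the position of Chk1, which shows that the bands you are reading come from the tagged protein.
3. Look at wild type and S345A. Wild type marks where the shifted form runs, and S345A shows how the protein runs when that site cannot be phosphorylated.
4. Compare each mutant's two lanes. A slower band that appears after UV, as it does in wild type, is the usual evidence for damage-induced phosphorylation.
5. Read the independent cultures in the same way. Agreement guards against a loading mistake or a distorted lane.
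6. Enter "yes" for each mutant. The upper band need not be as strong as that of wild type, since the catalog asks only whether phosphorylation occurs. No enrichment is needed, because greater sensitivity would not change a clear positive.
7. Give the evidence as "UV-induced mobility shift in whole-cell extract." This wording matters because an anti-tag blot does not identify the modified residues.
8. Attach the images, UV dose and recovery time, and note that expression was multicopy, so that others can repeat the conditions. Record survival or checkpoint delay separately, since phosphorylation alone does not establish that a mutant functions.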